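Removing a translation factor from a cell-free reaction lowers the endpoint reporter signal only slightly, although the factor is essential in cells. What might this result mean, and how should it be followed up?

Most likely the factor's step isn't limiting what you measured. A cell needs fast, accurate, repeated translation, whereas an endpoint only counts the active reporter that eventually accumulates. The result therefore doesn't show that the factor is dispensable.

I'd consider these explanations, roughly in this order:

- The endpoint hides a rate defect. If both reactions stop when energy or substrate runs out, the slower one can catch up. Sample early and compare lags and slopes.
- Some factor remains. Traces survive depletion or arrive with ribosomes and other native components, and a catalytic amount can be enough. Blot each against a dilution series of pure factor, then wash or deplete more stringently. In a lysate, this would be my first suspect.
- The reaction bypasses the step. Termination and recycling matter little if each ribosome translates once, and some reporters are active while still attached. Make ribosomes limiting to demand turnover, or measure release directly. In a purified system lacking eRF1 and eRF3, long incubations may also let ribosomes read through the stop codon and make a longer, still active reporter. This varies between systems, so blot the product and look for larger bands that survive RNase A.
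- The template or buffer removes the requirement. An IRES, an unstructured leader or high magnesium can do this, and some factors matter mainly on particular sequences, as eIF5A does on polyproline. Use a more demanding template.
- The factor is essential for something else, such as fidelity or a job outside translation, which needs its own assay.

The quickest way to sort these out is a time course of complete, omitted and add-back reactions, with six to eight points and a control lacking mRNA, alongside the blot for residual factor. A slower early rate that add-back restores means you only need to read earlier. If the curves overlap and the blot is positive, pursue contamination. If the blot is clean, change the template or ribosome concentration, and confirm that your factor preparation is active, since a dead stock also makes omission look harmless.

Should the difference stay small, isolate the step itself, using toeprinting for initiation or translocation, or peptide release from preformed complexes for termination.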